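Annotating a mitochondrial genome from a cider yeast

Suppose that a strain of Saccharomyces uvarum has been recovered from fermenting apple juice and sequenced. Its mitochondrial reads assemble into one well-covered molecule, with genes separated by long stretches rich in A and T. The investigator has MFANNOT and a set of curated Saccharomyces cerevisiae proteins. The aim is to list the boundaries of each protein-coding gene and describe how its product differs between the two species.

This task involves two operations, locating a gene and translating it, and they call for different genetic code settings.

Saccharomyces mitochondria use table 3, in which AUA specifies methionine. Given that table, MFANNOT also allows genes to begin at AUA, although such initiation has not been established in yeast mitochondria. AT-rich flanks supply many of these codons, and predicted starts therefore drift upstream. Base composition suggests additions of a few to a few dozen residues, though this is only an estimate. The additions preserve the frame and could be mistaken for differences between species.

First, run MFANNOT with `-g 4` to fix the boundaries. Tables 3 and 4 agree on termination and both assign UGA to tryptophan, so the substitution does not interrupt any gene.

Second, settle the translation code. For S. uvarum it is table 3. An unfamiliar yeast would require inference with Codetta or from conserved alignment positions, with attention to both CUN and AUA.

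Third, cut out the exons at the table 4 coordinates, join them, and translate the result under table 3. Discard the proteins supplied by MFANNOT, which show leucine where CUN encodes threonine and isoleucine where AUA encodes methionine. Set the translation table to 3 in every exported record.

Fourth, verify that each core gene opens with AUG, and align its product with the curated homolog. Extra residues running from an AUA to the conserved methionine suggest a misplaced start. A second run under table 3 will show how far the setting moves the starts in this genome. Examine introns, truncations and readthroughs too, because the change of table does not repair them.

Finally, hold any published annotation to the same standard before adding it to the comparison. The preference for AUG should yield wherever there is direct evidence of another initiator.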